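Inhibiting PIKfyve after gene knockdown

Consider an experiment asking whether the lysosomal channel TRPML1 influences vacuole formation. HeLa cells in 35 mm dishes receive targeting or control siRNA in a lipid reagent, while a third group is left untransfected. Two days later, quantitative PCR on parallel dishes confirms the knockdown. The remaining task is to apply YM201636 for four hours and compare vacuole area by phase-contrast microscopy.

Wash every dish, controls included, at least three times before dosing. Each time, add about 2 mL of warm, drug-free complete medium, rock, and aspirate. Then apply inhibitor diluted in fresh medium. YM201636 can precipitate with the transfection reagent left after a single exchange, making underdosed cells appear resistant. Vacuoles cannot confirm full delivery, because even 100 nM has mild effects. This precaution rests on bench observation, so inspect for crystals and compare mock-transfected with untransfected cells. Precipitate or a weaker mock response calls for more washes before more drug.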